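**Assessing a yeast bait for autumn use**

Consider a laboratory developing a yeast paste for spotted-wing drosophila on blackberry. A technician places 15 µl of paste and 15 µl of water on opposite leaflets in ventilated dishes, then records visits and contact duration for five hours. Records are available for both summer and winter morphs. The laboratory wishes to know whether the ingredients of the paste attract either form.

Pair the paste directly with plain agar, and run agar against water in additional dishes. Flies can visit and linger at a non-nutritive gel far more than at water, so a water baseline may credit yeast with the effect of any persistent, moist droplet.

Prepare the blank by heating agar in water without additives. Dispense 15 µl when it is warm but will not scald the leaf. A 1–2% gel is a provisional choice, so confirm in fly-free dishes that it stays raised and resembles the paste in size. Randomise positions, supply drinking water, note drying times, and score residues too.

Treat dishes as replicates, and keep every morph and pairing separate. Use a paired test for visits and a separate model for contact duration. Present paste-to-agar ratios with confidence intervals, both overall and before drying.

Attraction beyond that of a food-free droplet is shown only if paste exceeds agar, although failure to do so does not establish equivalence. Because supporting evidence is limited, the agar-versus-water dishes provide an essential local check.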